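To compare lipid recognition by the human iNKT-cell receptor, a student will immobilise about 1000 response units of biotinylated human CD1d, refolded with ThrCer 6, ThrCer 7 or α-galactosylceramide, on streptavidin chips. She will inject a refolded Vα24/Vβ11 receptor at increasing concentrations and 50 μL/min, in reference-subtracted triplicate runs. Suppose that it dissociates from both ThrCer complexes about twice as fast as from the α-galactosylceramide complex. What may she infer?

Human iNKT receptors vary in their CDR3β loops, so one refolded receptor samples only part of the repertoire. That variation can shift overall affinity, but the lipid headgroup is read mainly by the invariant α chain, and the same receptor is used on all three surfaces. It therefore does not undermine this binding comparison, which makes no claim about potency in living cells. With matched immobilisation, fast flow and reference subtraction, she may infer that the receptor recognises both ThrCer 6 and ThrCer 7 presented by CD1d, and stays bound about half as long as with α-galactosylceramide. If association rates are similar, this corresponds to roughly twofold weaker affinity, which her concentration series can establish.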